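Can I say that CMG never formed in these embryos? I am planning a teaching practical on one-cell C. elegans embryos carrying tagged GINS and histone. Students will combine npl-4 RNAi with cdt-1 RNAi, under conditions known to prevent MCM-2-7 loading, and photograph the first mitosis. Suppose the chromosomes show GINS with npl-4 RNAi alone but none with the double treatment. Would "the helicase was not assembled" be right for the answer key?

Your treatment prevents MCM-2-7 loading, and that settles it. Blank mitotic chromosomes under npl-4 RNAi are ambiguous when origins have been licensed, because depleting an activator such as SLD-2 allows GINS recruitment yet can leave little CMG by mitosis. In that situation you would follow GINS from meiosis II onward.

Your embryos, however, will have no loaded MCM-2-7 for GINS and CDC-45 to join, so there is no earlier helicase to overlook. Keep the mitotic photographs, and write in the key that CMG never formed because licensing failed.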